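Was a protein made where you found it? Neurobiologists tag new proteins with puromycin to detect synthesis in axons. Yet a brief pulse given only to cell bodies can also label distant axons, possibly because tagged proteins or the drug itself travel. Whenever a tag can move before it is read, one site may get credit for another's work.

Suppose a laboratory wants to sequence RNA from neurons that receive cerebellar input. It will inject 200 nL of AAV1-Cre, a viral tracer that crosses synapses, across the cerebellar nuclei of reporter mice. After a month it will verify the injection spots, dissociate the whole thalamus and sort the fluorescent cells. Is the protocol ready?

Here too, origin is inferred from a mobile tag. Just as cell bodies may be supplying signal credited to axons, a neighbouring nucleus can supply fluorescence credited to the cerebellum, adding the wrong neurons to the catalogue.

That neighbour is the parabrachial nucleus. The virus can infect it even when the spot looks contained, probably by following the superior cerebellar peduncle. Cells in its targets, including the thalamic nucleus reuniens, are therefore ambiguous. The laboratory should inject less, aim dorsally, and keep each animal's sample separate until the entire parabrachial nucleus on the injected side has been examined. Substantially infected animals should be dropped, and reuniens left out unless retrograde tracing confirms its cerebellar input.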